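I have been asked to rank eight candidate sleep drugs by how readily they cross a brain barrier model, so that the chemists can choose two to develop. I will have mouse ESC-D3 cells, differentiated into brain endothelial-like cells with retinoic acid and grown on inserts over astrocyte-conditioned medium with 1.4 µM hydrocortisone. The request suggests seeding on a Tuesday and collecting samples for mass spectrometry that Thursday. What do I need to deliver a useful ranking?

My ranking depends on the barrier being finished. If compounds can leak between cells, the poorly permeating ones will look better than they are and the differences will shrink. Thursday is only 48 hours in, which suits many human iPSC models. These mouse cells have not reached half their final resistance even by day 3, and they plateau near 400 Ω·cm² at about day 7. So the main thing I need is a later sampling date.

I will set up the cultures in this order.

1. I will include 10 µM all-trans retinoic acid during endothelial differentiation and keep it on the inserts. Leaving it out limits resistance to around 100 Ω·cm².
2. I will coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, including blanks that get no cells. Laminin-511 would cost me about half the resistance.
3. I will seed 1 × 10⁶ cells/cm² and change the medium every day, which means arranging weekend cover.
4. I will track resistance as (insert reading − blank reading) × membrane area, and I will keep the batch if the early values are low.
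5. I will dose on day 7 or 8, with days 5–10 as my outer limits, choosing inserts that have levelled off at 300 Ω·cm² or more. If they flatten below that, I will check retinoic acid, coating and seeding instead of waiting longer.
6. I will run fluorescein alongside the drugs, expecting low permeability of roughly 2 × 10⁻⁵ cm/min. That figure belongs to the week-long routine, which has never been tested against a 48-hour transport assay.
7. I will calculate each drug's apparent permeability as its rate of arrival in the lower well divided by the product of membrane area and starting donor concentration, and rank those values.

I am booking the mass spectrometer for the Wednesday of the following week.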